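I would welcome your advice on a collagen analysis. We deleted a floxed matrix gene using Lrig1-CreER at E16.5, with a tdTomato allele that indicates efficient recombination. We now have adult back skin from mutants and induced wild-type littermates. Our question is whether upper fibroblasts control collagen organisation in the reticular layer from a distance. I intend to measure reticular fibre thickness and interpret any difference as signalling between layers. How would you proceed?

Your interpretation requires reticular fibroblasts to have kept the gene, and this driver cannot guarantee that. Although weak induction mostly marks dermal papilla and arrector pili, efficient induction also reaches the reticular layer, much of the dermal sheath and occasional Sca1+ cells in the fat. Altered fibres could be the work of mutant cells sitting beside them.

1. Map the reporter before measuring collagen. In every animal, calculate the proportion of reticular PDGFRα+ cells that are tomato-positive, tallying follicle sheaths separately. There is no dependable standard value to borrow.
2. Stain for Sca1 to check the deep cells' identity, and examine uninduced carriers for leakiness.
3. Test for loss of your gene in reticular fibroblasts directly, because the reporter and target alleles may recombine at different rates.
4. Compare fibre thickness between genotypes at a matched hair cycle stage.
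5. Add an E16.5 Dlk1-CreER deletion to test for a local requirement, confirming that its label stays deep in adult telogen skin.

If reticular cells have lost the gene, attribute the phenotype to Lrig1-traced cells and leave signalling between layers unproven.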